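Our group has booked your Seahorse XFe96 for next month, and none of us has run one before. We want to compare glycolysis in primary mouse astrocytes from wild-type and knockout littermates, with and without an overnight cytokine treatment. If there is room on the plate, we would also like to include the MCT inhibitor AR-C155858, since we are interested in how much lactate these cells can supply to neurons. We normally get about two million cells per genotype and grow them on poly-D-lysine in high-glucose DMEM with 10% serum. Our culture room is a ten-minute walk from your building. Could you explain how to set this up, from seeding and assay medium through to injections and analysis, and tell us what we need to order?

I would use the Glycolytic Rate Assay, which corrects for acidification from respiratory CO2. Genotype, cytokine and inhibitor give eight groups, which fit at ten or eleven wells each. Run a pilot for seeding density, then at least three independent litters.

Order an XFe96 FluxPak (cartridges, plates and calibrant), the Glycolytic Rate Assay Kit, XF DMEM pH 7.4, glucose, glutamine and pyruvate supplements, AR-C155858, Hoechst and a lactate kit.

- Two or three days ahead, seed about 20,000 cells in 80 µL per poly-D-lysine-coated well (try 10,000 to 30,000 in the pilot). This takes under a million per genotype. Leave the four corners cell-free, scatter the groups and rest the plate for an hour at room temperature for even settling.
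- The day before, add cytokines and hydrate the cartridge overnight at 37 °C without CO2.
- On the day, supplement XF DMEM with 10 mM glucose, 2 mM glutamine and 1 mM pyruvate, without serum. Carry the cells over in growth medium in a warm, insulated box. Wash twice here, leave 180 µL and incubate without CO2 for 45 to 60 minutes, refreshing the medium before the run.
- Load tenfold stocks in ports A, B and C at 20, 22 and 25 µL. Inject vehicle or AR-C155858 (1 µM final), then rotenone/antimycin A (0.5 µM), then 2-deoxyglucose (50 mM). Use cycles of three minutes mixing and three measuring, with three cycles per stage and six after port A.
- Afterwards, normalise to Hoechst-stained nuclei, since cytokines can alter cell number and size. Compare basal and compensatory glycolytic proton efflux, treating each animal's culture as one replicate.

AR-C155858 blocks MCT1 and MCT2 but spares MCT4, which cultured astrocytes can also use, so a small effect need not mean little export. An early drop may also fade as lactate builds up inside and drives export through the remaining transporters, though this varies between cell types. To estimate lactate available to neurons, measure its release into serum-free medium from spare cells over one to two hours, ideally also at a more brain-like 2.5 mM glucose. To check whether inhibition lasts in your astrocytes, follow release with and without drug for about 16 hours in well-buffered medium with ample glucose.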